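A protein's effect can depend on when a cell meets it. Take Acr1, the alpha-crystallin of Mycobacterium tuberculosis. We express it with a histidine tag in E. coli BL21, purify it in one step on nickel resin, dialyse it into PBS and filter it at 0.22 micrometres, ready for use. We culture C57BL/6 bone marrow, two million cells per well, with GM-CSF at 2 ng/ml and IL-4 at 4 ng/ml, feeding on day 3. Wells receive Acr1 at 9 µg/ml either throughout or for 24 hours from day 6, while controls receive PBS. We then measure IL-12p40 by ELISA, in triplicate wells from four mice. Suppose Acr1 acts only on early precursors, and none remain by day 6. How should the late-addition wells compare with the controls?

Nickel resin enriches a tagged protein, but it does not reliably separate it from the lipopolysaccharide, or endotoxin, released when we break open E. coli. Endotoxin sticks to proteins and forms aggregates that are too large to dialyse away yet small enough to pass a 0.22 micrometre filter. Our preparation is therefore sterile but almost certainly still contains it. By day 6, our wells hold dendritic cells and macrophages that detect endotoxin through TLR4 and respond by secreting IL-12p40.

Would we be adding enough to matter? As a rough calculation, contamination of just one part in ten thousand by weight gives about 1 ng/ml of endotoxin at our protein dose. That is enough to stimulate these cells, and one-step preparations often carry considerably more. Twenty-four hours is ample time for the cytokine to accumulate, and the PBS controls receive none of the contaminant. Using triplicates from four mice will only make the artefact more reproducible.

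We should therefore expect the late-addition wells to contain more IL-12p40 than the controls, probably much more, even though Acr1 itself has no cells left to act on. We could easily mistake this for activation of differentiated cells by the protein. The wells treated throughout are compromised too, because prolonged endotoxin exposure alters differentiation and induces tolerance, so the contaminant alone could produce an apparent effect of timing.

To isolate the protein's contribution, we need to remove endotoxin, for example by Triton X-114 phase separation, and measure what remains at the working dose. We should also include a mock purification from empty-vector bacteria and a control containing a matched amount of endotoxin. Only with a sufficiently clean preparation should we expect the late-addition wells to match the PBS controls.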